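Hamster cells lacking certain surface sugars are meant to reveal whether a protein needs those sugars to bind. However, a stock can harbour sugar-producing cells that dominate within weeks. Their origin is unknown, but they make mutant and normal cultures bind alike, concealing the dependence.

A yeast assay counts jumps of a mobile DNA element by making cells able to grow without histidine. That ability is inherited, yet its frequency drops during regrowth, probably because the element's activity impairs fitness. Both methods go wrong when a mixture is assumed to keep its proportions as it multiplies.

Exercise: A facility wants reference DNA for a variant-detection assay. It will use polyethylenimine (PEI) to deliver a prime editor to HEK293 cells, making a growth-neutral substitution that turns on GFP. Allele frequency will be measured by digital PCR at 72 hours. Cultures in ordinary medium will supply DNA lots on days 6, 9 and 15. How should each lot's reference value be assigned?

Solution: Reusing the early value would assume constant proportions again. The edited cells resemble the marked yeast, and their lightly transfected neighbours can gain ground as the sugar producers do. Here the disadvantage probably comes from delivery, since cells receiving enough plasmid to be edited also receive the most toxic material. Later lots would hold less variant than stated, and an accurate assay would seem to read low.

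Expect the edited fraction to decline after about 72 hours, permanent and neutral though the substitution is. The size of the loss cannot be predicted, so measure every lot directly. Confirm neutrality separately by sorting green and dark cells, allowing recovery, and sampling a 1:1 mixture every three days for twelve days. For richer lots, try a low-toxicity reagent, which should lessen the decline but may not abolish it. Failing that, integrate a selectable editor, choosing the CAG promoter over CMV, and verify its expression before attributing weak editing to the guide.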